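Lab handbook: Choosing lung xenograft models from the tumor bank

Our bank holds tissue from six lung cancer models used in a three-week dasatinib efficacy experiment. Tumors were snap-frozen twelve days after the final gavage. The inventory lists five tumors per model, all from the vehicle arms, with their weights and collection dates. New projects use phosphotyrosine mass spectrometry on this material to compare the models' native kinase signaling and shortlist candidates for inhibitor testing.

Check treatment history before treating banked tissue as a baseline. Several weeks of dasatinib can depress phosphorylation of Src family kinases, their substrates and other targets for one to three weeks afterward, even in growing tumors. The mice represented here received only vehicle, so there is no drug effect to linger. Proceed with an ordinary baseline comparison.

1. Take all five tumors from each model and keep them frozen until lysis. Replicates reveal variation between mice, and warming can alter phosphotyrosine.
2. Lyse under denaturing conditions, digest, and label equal peptide amounts with isobaric tags. Spread the models across multiplexes and include a common pooled reference, so that batch differences do not resemble model differences.
3. Enrich with phosphotyrosine antibodies and then metal affinity, because these peptides are scarce. Save the immunoprecipitation supernatant.
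4. Divide each channel by its relative supernatant median, then align batches through the reference. This corrects loading while retaining real differences in overall phosphorylation.
5. For every site, divide each model's mean intensity by the mean across the cohort. Inspect individual tumors as well, since one outlier can inflate an average.
6. Run kinase enrichment on the sites with ratios above 1.5 in each model. A group of elevated substrates gives better support for kinase activity than one site on the kinase itself.
7. Compare the leading signals with tumor weight, protein abundance and immune content. Any of these can produce a difference without a change in signaling within the cancer cells.
8. Report differences that survive those checks as features of the untreated models. Low Src family phosphorylation needs no adjustment for the twelve-day interval, and no fresh cohort is required.
9. Test shortlisted models with the relevant inhibitor. Baseline enrichment is an unvalidated guide to sensitivity, so dependence must be confirmed by measuring growth.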